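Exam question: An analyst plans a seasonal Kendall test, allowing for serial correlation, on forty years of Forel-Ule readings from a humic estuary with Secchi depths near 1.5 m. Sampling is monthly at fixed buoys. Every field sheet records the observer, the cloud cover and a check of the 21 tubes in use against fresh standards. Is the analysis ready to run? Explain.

Model answer: Fading of the colour solutions is the familiar concern, and the checks against fresh standards answer it. A long series from turbid water also raises the question of whether high values were always recordable, because an expanding range can pass for an upward trend. The scale unites the Forel set (1-11) with the Ule set (12-21). Surveys that began with Forel alone would understate brown water, then appear to show browning on acquiring Ule. Hence turbid years that unexpectedly lack classes of 12 or more are ordinarily excluded as probably capped.

That artefact requires a period without the upper tubes. Here every sheet confirms that all 21 were in use, so there was no ceiling at 11 to lift, and any early scarcity of brown readings cannot be blamed on a missing set. The analyst should run the test on the full forty years.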